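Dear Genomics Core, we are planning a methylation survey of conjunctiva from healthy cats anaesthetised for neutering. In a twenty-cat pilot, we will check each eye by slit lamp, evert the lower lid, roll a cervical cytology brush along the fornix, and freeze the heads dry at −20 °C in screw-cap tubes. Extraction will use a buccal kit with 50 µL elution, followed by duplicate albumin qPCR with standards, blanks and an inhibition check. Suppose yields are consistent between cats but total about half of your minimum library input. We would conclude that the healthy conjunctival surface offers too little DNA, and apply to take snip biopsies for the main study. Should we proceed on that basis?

What strikes me is that the shortfall is only about twofold. The pilot measures what one brush, storage method and extraction deliver together, which may be well below what the conjunctival surface offers. Consistency between cats does not resolve that, because a method that always loses the same fraction also gives consistent yields.

I doubt the qPCR is the main problem, provided the assay and standards suit feline DNA. Albumin is a sensible single-copy target, and your blanks and inhibition check cover the usual artefacts. Dry freezing should also preserve DNA and its methylation reasonably well. However, none of those controls detects DNA that never reached the eluate.

Collection and recovery worry me more. A cervical brush is large for a cat's fornix and may make limited contact. Cells and mucus can stay on its bristles, and a bulky head may not be covered by the lysis volume of a buccal kit. If the kit uses a column, a single 50 µL elution can leave further DNA behind. Modest losses at these steps could explain the whole gap, and pooling both eyes, if you have not already, might roughly double the yield.

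Biopsy has its own costs. It wounds healthy eyes and adds stromal, vascular and lymphoid cells, whose methylation differs from that of the surface epithelium, so it would change what your survey measures.

I would not apply for biopsies on this basis. I would first add a small paired comparison, using your present method on one eye and, on the other, a small flocked swab fully immersed in lysis buffer, spun out and eluted twice. I would then pool both eyes using the better method and check the total against the library minimum. I am confident the pilot alone risks blaming the tissue for the method, and moderately confident that surface sampling will suffice.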